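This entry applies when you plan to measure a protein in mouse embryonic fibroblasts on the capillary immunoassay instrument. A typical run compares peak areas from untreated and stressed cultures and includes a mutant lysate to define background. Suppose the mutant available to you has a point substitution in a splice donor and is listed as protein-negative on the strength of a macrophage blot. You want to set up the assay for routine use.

Confirm that the mutant lacks the protein in your fibroblasts before letting it define zero. A mouse donor-site mutant reported negative in macrophages can retain protein in embryonic fibroblasts, with or without stimulation, as the GCN2 allele Atchoum does. The likely reason is that some transcripts remain productive. Many other splice alleles are effectively null, so the listing alone cannot decide the matter.

1. Obtain wild-type fibroblasts and fibroblasts from a validated null, such as the exon 12 deletion for GCN2. The null shows what absence looks like in this cell type.

2. Prepare lysates from all three genotypes, both untreated and under your planned stress. A blank applies only to the conditions in which you obtained it.

3. Choose an antibody to total protein, with an epitope outside any skipped exons. A phospho-specific antibody misses unphosphorylated protein, and an antibody to a skipped region misses products that lack it.

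4. Make serial dilutions of the wild-type lysate. The weakest dilution that you can distinguish from the null sets your detection limit.

5. Run one blot with equal loads of each genotype beside the dilutions. Include the same samples in your first capillary run, because the instrument may detect amounts that a membrane misses.

6. Inspect the signals before subtracting the mutant's value. Subtraction would force any remaining protein to read as zero and lower every other measurement.

7. If all three genotypes share a signal, repeat with another antibody. Signal in a validated null suggests cross-reactivity.

8. If only wild type gives the signal, keep the splice mutant and record the detection limit, which tells others how much protein could have gone unseen.

9. If the mutant gives a signal that the null lacks, record the allele as leaky, without assuming that the product is full-length or functional. Use the null for background and for every other experiment that requires absence.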